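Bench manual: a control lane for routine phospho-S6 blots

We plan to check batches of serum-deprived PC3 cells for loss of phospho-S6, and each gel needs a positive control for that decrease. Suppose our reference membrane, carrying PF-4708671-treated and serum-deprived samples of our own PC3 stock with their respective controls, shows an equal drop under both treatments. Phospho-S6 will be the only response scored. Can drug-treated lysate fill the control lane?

Yes, it can. Trouble arises when a shared fall in phospho-S6 is taken to mean that the drug reproduces the rest of a stress response, or that it leaves S6K1's non-catalytic functions intact. For example, PF-4708671 lowers tubulin acetylation and raises Thr389 phosphorylation in unstressed PC3 cells, while sulforaphane moves both the opposite way in mouse fibroblasts, even though each lowers phospho-S6. Here, the reference membrane supplies a measured match for the one readout being scored, in the same cells and with the relevant stressor.

1. Treat PC3 cells using the dose, time and culture conditions recorded for the reference membrane, because those are the conditions under which the match holds.
2. Prepare vehicle-treated cells alongside them, so that the decrease has a baseline.
3. Load equal amounts of protein from this pair next to the deprived and fed samples, so that loading cannot explain a faint band.
4. Label the drug lysate as a positive control for phospho-S6 loss, so that its purpose is clear, and run it on every routine gel.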